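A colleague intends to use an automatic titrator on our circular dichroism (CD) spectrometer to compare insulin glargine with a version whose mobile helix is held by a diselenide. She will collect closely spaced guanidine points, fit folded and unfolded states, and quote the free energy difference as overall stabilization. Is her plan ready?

It needs a second measurement. For this bridge, the CD fit implies about fivefold slower core hydrogen exchange, but the most protected amide hardly responds. Denser titration points cannot settle that conflict. The fit might exaggerate the gain, or partial openings might conceal it from exchange.

She should measure both proteins by CD and NMR exchange at identical buffer, pH and temperature, with dimers minimized. Then she should publish RT ln[k(parent)/k(variant)] for the slowest amides alongside CD's value, accepting CD if they match and withholding “overall” if exchange gives much less.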